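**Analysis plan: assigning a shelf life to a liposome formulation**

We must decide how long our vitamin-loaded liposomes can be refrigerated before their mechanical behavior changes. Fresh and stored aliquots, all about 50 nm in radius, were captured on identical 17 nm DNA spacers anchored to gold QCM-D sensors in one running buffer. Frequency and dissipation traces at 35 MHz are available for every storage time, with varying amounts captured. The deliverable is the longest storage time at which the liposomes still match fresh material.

Most analysts would first plot ΔD/|Δf|, or its zero-coverage intercept, against age. For tethered liposomes, that ratio follows |Δf|^−0.15 without a reachable limit, so halved capture mimics about 10% more dissipation and could wrongly shorten the shelf life.

We will instead zero the traces before binding, bin the points above noise, and confirm log–log slopes of ΔD against |Δf| near 0.85. Each run then gives a = exp[mean(ln ΔD − 0.85 ln |Δf|)]. Shelf life will be the last time point before a leaves a preset tolerance around fresh replicates.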